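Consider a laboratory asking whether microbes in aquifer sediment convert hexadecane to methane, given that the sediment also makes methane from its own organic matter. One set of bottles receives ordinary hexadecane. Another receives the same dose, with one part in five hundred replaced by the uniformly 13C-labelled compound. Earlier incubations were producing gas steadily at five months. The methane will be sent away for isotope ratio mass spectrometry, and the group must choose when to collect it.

The standard plan is to sample both sets together on a date read from earlier incubations. Its weakness is the assumption that labelled and unlabelled bottles keep pace. When a methanogenic culture has to grow on hexadecane that is nearly pure 13C, it may fall a month or two behind, far more than ordinary isotope effects would suggest. In that case you would compare bottles at equal conversion and allow the labelled ones extra time.

Now look at what these organisms are eating. Of every five hundred molecules, 499 are ordinary hexadecane. The spike lifts the 13C content from about 1.1% to about 1.3%. The instrument detects that easily, but the food supporting growth is essentially unchanged, and the earlier incubations remain a fair guide.

The group should therefore collect gas from all bottles at five months, keeping their same-day replicates. They should measure the amount of methane and its isotope ratio, and compare the sets. Excess 13C in methane from the spiked bottles shows that hexadecane carbon reached it.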